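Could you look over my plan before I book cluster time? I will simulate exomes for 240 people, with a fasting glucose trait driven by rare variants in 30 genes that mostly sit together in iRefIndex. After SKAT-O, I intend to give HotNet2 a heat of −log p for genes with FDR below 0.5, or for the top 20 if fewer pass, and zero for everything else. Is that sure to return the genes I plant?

Rare variants have few carriers, so causal genes often rank well without reaching significance. Your plan suits such data. FDR < 0.05 loses sensitivity or leaves too few genes to run, local FDR inflection cutoffs are unstable, and heating 50 or 100 genes makes most reported genes false.

It won't guarantee recovery, though. Expect about half the reported genes to be causal, and that assumes the best edge threshold. Keep your rule, and simulate about 800 people if you need precision near 90%.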